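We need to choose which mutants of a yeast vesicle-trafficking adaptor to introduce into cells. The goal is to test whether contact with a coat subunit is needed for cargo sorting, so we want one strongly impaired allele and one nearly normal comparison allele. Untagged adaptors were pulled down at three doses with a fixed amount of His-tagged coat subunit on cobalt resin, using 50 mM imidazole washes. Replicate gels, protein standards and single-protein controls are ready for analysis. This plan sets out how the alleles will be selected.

Candidates will be ranked on background-corrected adaptor recovery at fixed coat input, without division by the eluted coat band. After converting bands to pmol with each protein's standards, we will calculate the following at every dose:

Score = (mutant with coat − mutant alone) / (wild type with coat − wild type alone).

This choice matters because a bound adaptor may keep more coat subunit on the resin during washing. If wild type retained twice as much as a mutant did, division would double that mutant's score. We could then discard a useful impaired allele, or adopt it as our nearly normal comparison and misread the sorting experiment.

Whether this pair behaves that way is unknown. We will therefore graph coat recovery beside the coat-only control, and accept normalized scores only if replicates show no dependence on adaptor dose or identity.

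We will shortlist one allele with consistently low scores and one with scores near 1. Because scores reflect retention as well as binding, both will be retested using immobilized biotinylated adaptor before strain construction.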